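In a membrane of short, saturated lipids, a transporter can keep working through a dose of greasy inhibitor that suppresses it in native-like lipids. The drug possibly penetrates that bilayer poorly, and so looks weak.

A fine-pored culture insert can likewise conceal lipid transfer between cells, possibly by stopping large carriers that unfiltered medium would deliver. In each assay, something lying between agent and target may explain the missing response.

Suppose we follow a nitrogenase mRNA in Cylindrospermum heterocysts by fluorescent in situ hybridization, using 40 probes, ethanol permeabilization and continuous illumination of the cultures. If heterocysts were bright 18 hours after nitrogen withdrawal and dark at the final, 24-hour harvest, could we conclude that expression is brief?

Here the intervening layer is the developing heterocyst envelope, and excluded probes would make expression look shorter than it is. We cannot swap this layer as we would lipids or inserts, but waiting may help. After extended ethanol treatment, Anabaena heterocysts label until about 20 hours, fail at 24 and label again at 48, probably as their envelopes become leaky. Cylindrospermum needs its own check before any conclusion.

1. Continue past the dark sample, harvesting at 36 and 48 hours.
2. Include a ribosomal RNA probe, which should also fail if entry is blocked, and measure the mRNA independently.
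3. Stage late positives by pigment and envelope thickness, without presuming that they are new proheterocysts.
4. Record the fraction labeled at each stage and time.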